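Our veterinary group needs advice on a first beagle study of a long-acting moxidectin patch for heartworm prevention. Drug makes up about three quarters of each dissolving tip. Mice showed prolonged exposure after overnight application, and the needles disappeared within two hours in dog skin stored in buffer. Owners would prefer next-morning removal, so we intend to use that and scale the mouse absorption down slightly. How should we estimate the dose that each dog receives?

The dose may depend chiefly on when you take the patch off. Heavily loaded, poorly soluble tips can require days to come free in living skin despite vanishing quickly on the bench. By morning, almost all your moxidectin might still be on the backing, which a slight correction would miss. The evidence is limited and comes from minipigs, so find out directly whether dogs behave likewise.

Assign beagles to overnight, two-day and four-day wear with your final patch and protective covering. Count surviving tips, and measure drug on the backing, covering and wiped skin. Where tips remain, check insertion depth and try longer wear. Take blood shortly before and repeatedly after removal, then daily to day seven and weekly from there. Select the earliest well-tolerated removal that leaves no tips, gives no more residue than longer wear and maintains exposure.

To estimate absorbed dose, multiply the total area under the plasma curve by clearance from intravenous dosing in dogs. Follow moxidectin's long tail fully. The amount missing from a patch is merely the most that the dog could have received.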